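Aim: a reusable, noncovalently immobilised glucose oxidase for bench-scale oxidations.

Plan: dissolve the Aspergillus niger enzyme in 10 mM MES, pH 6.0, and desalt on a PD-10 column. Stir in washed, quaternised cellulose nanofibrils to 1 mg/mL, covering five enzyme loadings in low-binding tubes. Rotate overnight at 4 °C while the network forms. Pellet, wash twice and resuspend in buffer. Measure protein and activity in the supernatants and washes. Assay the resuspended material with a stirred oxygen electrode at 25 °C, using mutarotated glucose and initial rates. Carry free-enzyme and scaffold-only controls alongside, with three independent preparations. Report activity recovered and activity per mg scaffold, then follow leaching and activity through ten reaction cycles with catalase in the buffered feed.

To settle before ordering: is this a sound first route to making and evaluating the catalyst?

The first question is whether the enzyme will reach the scaffold intact and stay there. Aspergillus glucose oxidase has an isoelectric point near 4.2, so it is negatively charged at pH 6.0, while quaternised cellulose is permanently positive. Dilute MES and desalting favour that attraction. The flavin is tightly bound and should not be lost on the column, and a cold night at this pH is gentle. Your free-enzyme control would reveal inactivation or appreciable loss to the tubes.

Recovery is less certain, because highly charged nanofibrils can resist pelleting and carry bound enzyme into the supernatant. However, the enzyme should help bridge and neutralise the fibrils, and five loadings give you a fair chance of finding a network that sediments. You also assay the pellet directly, alongside the supernatants and washes, so poor collection would appear as low recovery and would not be mistaken for success.

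In the assay, mutarotation removes drift in the supply of beta-glucose, while stirring and initial rates limit oxygen depletion and peroxide damage. Diffusion within the network may lower the rate, but that is a real property of the catalyst. The electrode also avoids the turbidity and dye adsorption that could distort a colour assay.

During reuse, gluconic acid could weaken binding by lowering the pH and adding competing anions, but the feed is buffered and leaching is already being measured. Catalase may adsorb and contribute to protein readings, although it cannot mimic glucose oxidase activity in the washes. It also returns up to half the oxygen consumed, so rates with and without it differ. Since it is present in all ten cycles, comparisons among those cycles should remain meaningful.

I would order the materials and go ahead as planned. I am fairly confident that this is a sound first route. The main remaining risk is gradual loss of enzyme or fine fibrils during reuse, which your evaluation is already designed to detect.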